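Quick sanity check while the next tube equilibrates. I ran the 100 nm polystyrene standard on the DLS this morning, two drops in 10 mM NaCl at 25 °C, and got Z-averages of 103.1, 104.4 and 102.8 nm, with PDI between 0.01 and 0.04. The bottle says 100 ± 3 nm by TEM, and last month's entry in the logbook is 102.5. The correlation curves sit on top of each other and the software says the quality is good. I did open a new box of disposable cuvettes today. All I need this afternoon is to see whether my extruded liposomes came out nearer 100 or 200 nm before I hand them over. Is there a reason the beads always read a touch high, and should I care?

Yes, there's a reason, and no, you needn't care. Your beads average 103.4 nm, within 1% of last month's entry, with low PDIs and overlapping curves. The instrument is fine, and the new cuvettes show no sign of trouble.

DLS normally reads a few percent above TEM. It measures the hydrodynamic diameter, which includes the ions and water that move with the bead, whereas TEM measures the dry particle. The Z-average is also intensity weighted, so the slightly larger beads count for more. A 3 nm offset won't affect a call between 100 and 200 nm.

For the liposomes, dilute to roughly 0.1 to 0.5 mg/mL lipid in the filtered buffer you extruded them in, which avoids osmotic swelling or shrinking. Change the material and dispersant settings from the bead method, especially the viscosity if there's sucrose or glycerol present. Allow two minutes at 25 °C and take three runs.

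A 100 nm membrane typically gives about 110 to 140 nm and a 200 nm membrane about 150 to 200 nm, so don't expect the exact pore size. With a single peak and a PDI below about 0.2, write the Z-average, PDI and buffer on the tube and hand them over. If they're broader or larger than intended, another ten or so passes usually helps.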